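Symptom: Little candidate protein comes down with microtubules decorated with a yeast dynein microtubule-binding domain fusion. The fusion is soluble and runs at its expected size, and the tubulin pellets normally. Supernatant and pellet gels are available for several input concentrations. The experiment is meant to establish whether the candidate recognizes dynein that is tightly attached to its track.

Sequence the fusion's junctions first, whatever its label says. Four residues can shift the stalk helices into another alignment, or register. On seryl-tRNA synthetase (SRS), Dyn1 3015–3309 acts as the weak 89:82 register. Adding more may not help, because it can recruit less partner even at equal microtubule occupancy.

Replace it with Dyn1 3097–3220 joined directly to SRS's own coiled coil, and confirm a microtubule Kd near 1 µM. If the candidate needs the stalk, use the 85:82 fusion, 3019–3309, with a K3077C/A3250C disulfide in non-reducing buffer. Then retest the candidate.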